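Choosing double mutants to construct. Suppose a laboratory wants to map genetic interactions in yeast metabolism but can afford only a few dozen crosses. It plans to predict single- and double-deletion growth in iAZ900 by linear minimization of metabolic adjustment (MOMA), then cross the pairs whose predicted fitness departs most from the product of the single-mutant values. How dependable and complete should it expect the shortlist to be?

The shortlist will be very incomplete, and it may partly reflect notation. MOMA sums flux changes, so multiplying a reaction's coefficients changes its weight without changing its chemistry. In the yeast model iFF708 this can reverse a lethality call, and interaction scores inherit such changes.

To test the shortlist, multiply a few reactions on alternative routes by different factors between 0.01 and 100, dividing their bounds and reference fluxes correspondingly. Recompute optimal growth and flux ranges for several mutants in the original units. Shifted ranges reveal dependence on notation.

The remedy is to compare metabolite turnovers, in which the factors cancel. After splitting reversible reactions, total coefficient times flux over the producers of each intracellular metabolite. Minimize the summed absolute departures from wild-type totals under the usual constraints, checking that opposing fluxes do not inflate them.

Minimization of Metabolites Balance follows this step with a normalized MOMA tie-breaker. As a whole, it predicts known interactions in iAZ900 better than MOMA, yet misses over nine in ten. Use it to prioritize crosses, and keep unflagged pairs as candidates.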